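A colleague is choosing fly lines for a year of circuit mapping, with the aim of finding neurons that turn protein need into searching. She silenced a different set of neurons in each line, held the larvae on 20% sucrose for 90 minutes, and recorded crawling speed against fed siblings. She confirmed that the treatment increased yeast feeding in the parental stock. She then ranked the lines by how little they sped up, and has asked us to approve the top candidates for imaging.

Ranking by lost acceleration, with yeast feeding as validation, assumes that appetite and speed share a cause. They need not. At 200 g/L divided by 342 g/mol, her sucrose is 0.58 M and also makes larvae thirsty. Drinking roughly doubles, and plain water restores near-normal crawling without any protein. Her shortlist could send her into a year of mapping water-balance neurons.

Approval should depend chiefly on the first of these steps.

1. Establish what the screen measures. Transfer sucrose-treated parental larvae to water for 15 minutes, then track them with fed larvae and larvae kept on sucrose. If the acceleration vanishes, the ranking probably reflects a response to water loss. Any residue may be nutritional. Do a separate water rescue for yeast feeding, then repeat both in the candidates. Standardize a brief rinse, since uneven soaking could create false hits.
2. Include equal-length starvation on wet paper. This produces fast, straight crawling without thirst, and 15 minutes of food reverses it. It offers a test of hunger-driven movement, although not of protein specifically.
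3. Assay water and yeast consumption side by side. In controls, both deprivations should increase yeast feeding, while only sucrose increases drinking. Avoid standard food as the test meal, because larvae sated with sugar may eat no more of it.
4. Supply complete food containing 20% sucrose. Yeast feeding should stay at baseline, linking that appetite to the absence of protein.
5. Substitute sucralose at comparable osmolarity. Acceleration would support an osmotic cause without proving it, as those larvae are also starving.

All exposures should stay short, because more than five hours on this sucrose starts to kill larvae. The water rescue is established for baseline crawling after 90 minutes, so neural responses need their own check. It also leaves room for effects of elevated hemolymph glucose or hunger.

She should then choose protein-appetite candidates from each line's yeast feeding. For now, her hits show only a reduced locomotor response to sucrose, with thirst and protein hunger unresolved.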